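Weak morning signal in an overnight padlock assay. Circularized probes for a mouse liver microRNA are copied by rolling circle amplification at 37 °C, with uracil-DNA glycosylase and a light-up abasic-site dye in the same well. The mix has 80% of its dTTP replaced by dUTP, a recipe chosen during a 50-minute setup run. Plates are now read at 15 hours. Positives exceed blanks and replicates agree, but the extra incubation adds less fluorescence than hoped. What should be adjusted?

Suspect too much dUTP. High fractions lead for roughly 100 minutes, but fractions below about 2% can finish brighter, so a 50-minute run cannot choose a 15-hour recipe. Quenching between crowded dyes may contribute, although the cause is unproven.

1. Prepare 0, 0.5, 1, 2, 10 and 100% dUTP, plus your current mix. Calculate the fraction as dUTP/(dUTP + dTTP), and hold that sum constant, for example at 1 mM.
2. Record fluorescence for all 15 hours. This step matters most, because agreement between early replicates says nothing about later crossings.
3. Subtract the 0% control and rank the mixes by their final readings. Look for low fractions that keep climbing while high ones level off.
4. If 0.5% wins, try 0.25 and 0.1% as well. Replicate the best fraction and its neighbors.

If a plate must run tonight, use 1%. That estimate rests on narrow evidence, so include the old mix to measure the gain. Repeat the series whenever the template, enzyme, dye or nucleotide concentration changes.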